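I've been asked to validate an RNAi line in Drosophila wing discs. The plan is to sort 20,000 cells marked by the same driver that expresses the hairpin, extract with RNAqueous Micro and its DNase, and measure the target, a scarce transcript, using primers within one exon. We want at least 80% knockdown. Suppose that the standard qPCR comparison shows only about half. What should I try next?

Dilution by cells outside the driver's territory would be most people's guess, but sorting takes care of that. What bothers me is measuring a decrease on top of a background that I merely assume has been cleared. Anything that adds equally to both sides of a ratio pulls it towards one. RNAi destroys the message and spares the gene, and my primers can copy either. Surviving DNA would make a good hairpin look mediocre, and I might discard it.

I have grounds for suspicion. With tiny zebrafish embryo samples, this kit's DNase is insufficient, and even redigesting leaves some DNA, while RNeasy Plus Micro's gDNA Eliminator column gets nearly everything by itself. Nobody has established why, and one laboratory's fish ranking may not hold in flies.

So before ordering another hairpin, I'll try the column kit beside ours at 20,000 cells. From each, 2 ng of RNA goes into qPCR without reverse transcription, against my target and a multicopy fly repeat, with water controls. The repeat should catch residue that the gene assay overlooks. If both amplify, I'll add a heat-labile double-strand-specific DNase and recheck. I'll remeasure knockdown once there is at most a faint repeat signal.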